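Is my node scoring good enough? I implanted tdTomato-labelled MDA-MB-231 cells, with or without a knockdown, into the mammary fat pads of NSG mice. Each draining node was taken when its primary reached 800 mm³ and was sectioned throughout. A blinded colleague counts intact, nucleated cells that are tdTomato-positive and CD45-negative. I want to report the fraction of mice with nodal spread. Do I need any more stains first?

Best answer: No, your panel will do. Extra stains matter in immunocompetent mice, where follicular dendritic cells retain tumour-derived tdTomato, apparently bound to antibody, even without metastasis. Those cells are CD45-negative, so they pass a rule like yours unless you identify them with CD21/35 and IgD. Your hosts are NSG mice, which lack the B cells, antibodies and follicles involved. Macrophages can still swallow red material, but requiring intact CD45-negative cells with filled cytoplasm deals with that. Your primaries are already matched for size, so apply your prespecified cutoff and report the fractions.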